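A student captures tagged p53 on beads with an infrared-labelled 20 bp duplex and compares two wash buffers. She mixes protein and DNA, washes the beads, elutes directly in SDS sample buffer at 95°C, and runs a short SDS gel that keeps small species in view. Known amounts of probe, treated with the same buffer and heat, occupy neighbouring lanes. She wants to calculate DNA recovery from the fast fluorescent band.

Begin by accounting for the label in a lane:

Total probe = fast-running probe + probe travelling with protein.

The last term matters when a complex has been fixed. After mild glutaraldehyde treatment, p53 can carry a short duplex through a cold SDS gel, so some dye appears at the tetramer and above. Counting only the fast band would then underestimate recovery.

These samples went from binding to washing to hot SDS with no fixative. Only noncovalent contacts held the DNA, and unfolding the protein destroys them. The last term is therefore effectively zero, and the fast band represents the eluted probe. The ordinary calculation applies.

1. Subtract local background from each fast band to obtain its signal, F.
2. Fit the standards to F = k × m, where m is the mass of probe, staying within the scanner's linear range.
3. If a fraction f of the eluate was loaded, calculate recovered DNA = F / (k × f).
4. Subtract the recovery from beads without p53, and compare the two wash buffers across replicates.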